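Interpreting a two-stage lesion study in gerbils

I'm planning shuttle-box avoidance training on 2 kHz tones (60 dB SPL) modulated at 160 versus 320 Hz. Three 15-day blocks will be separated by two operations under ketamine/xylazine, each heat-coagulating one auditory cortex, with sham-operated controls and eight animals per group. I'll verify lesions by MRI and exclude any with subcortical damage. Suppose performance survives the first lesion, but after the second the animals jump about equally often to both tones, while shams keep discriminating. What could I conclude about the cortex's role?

A discrimination task assumes that the animal can still hear the sounds, and shams cannot establish that for lesioned animals. The concern has a basis, since bilateral auditory cortex removal can cause substantial hearing loss in primates. In rodents, however, simple tone detection generally survives with little threshold change. Gerbils also hear well at 2 kHz, so 60 dB SPL is roughly 40 to 50 dB above threshold. The lesions would have to remove most of that margin, which is unlikely with subcortical damage excluded and shams controlling for anaesthesia and surgery.

Shuttle-box testing also assumes that the animal remains able and willing to jump. Equal responding would say little about discrimination if jumping had almost ceased. A confined auditory cortex lesion is unlikely to cause such a general failure, and the existing records can check it: jumps timed to both tones, above the intertrial crossing rate, would demonstrate both hearing and responding.

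The reasonable conclusion is that auditory cortex is needed to perform this learned discrimination of 160 from 320 Hz modulation, and that the cortex remaining after the first lesion is sufficient. If the starting side is counterbalanced, that extends to either hemisphere. Failure throughout the final 15 days would also show that the task is not relearned within that period. Simple hearing loss is an unlikely explanation, although the design does not separate perceiving the difference between the tones from linking each to the correct action.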